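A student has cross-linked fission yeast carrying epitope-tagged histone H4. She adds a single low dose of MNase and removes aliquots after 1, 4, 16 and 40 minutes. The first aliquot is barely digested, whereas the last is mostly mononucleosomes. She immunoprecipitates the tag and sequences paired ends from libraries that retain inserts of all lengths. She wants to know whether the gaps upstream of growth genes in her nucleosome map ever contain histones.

Question 1. Why is it insufficient to look for a nucleosome-sized peak that disappears over time?

Answer. Fragile nucleosomes are cut internally even by light digestion, so they may already be too short at one minute. Including all sizes does not help, because intact nucleosomes swamp the scarce short fragments.

Question 2. Which profile should she make?

Answer. She should take the one-minute fragments under about 140 bp and calculate CPM = local count × 1,000,000 / total short fragments in that aliquot. She should look for a peak inside the trough of the separately normalized 140–200 bp track. The H4 pull-down lets her attribute it to histone-containing particles.

Question 3. What would show that the particle is fragile?

Answer. Its short-fragment CPM, calculated likewise for each aliquot, should fall with time, giving a strongly negative log–log slope after adding a pseudocount and removing the GC trend. The evidence comes mainly from concentration series, so she should check that her late short fragments instead mirror the ordinary array, as expected after heavy digestion.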